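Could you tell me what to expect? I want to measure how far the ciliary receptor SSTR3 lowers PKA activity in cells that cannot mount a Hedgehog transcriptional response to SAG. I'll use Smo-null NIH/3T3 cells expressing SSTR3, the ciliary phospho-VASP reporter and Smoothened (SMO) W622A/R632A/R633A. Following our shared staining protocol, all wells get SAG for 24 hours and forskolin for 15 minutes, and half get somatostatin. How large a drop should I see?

Your design treats a protein as a silent background because one of its outputs is missing. Such a protein may remain active in other assays, and if it pushes your readout in the same direction as your treatment, it uses up the range you need. Here the SAG-treated mutant may lower the signal before somatostatin arrives. I can't give you a number, but I suspect the drop will be smaller than in null cells, and you could wrongly judge SSTR3 to be weak.

The specific reason is that W622A/R632A/R633A can suppress this reporter although it fails to induce Gli1. How it does so is unresolved. Among pseudosubstrate mutants, it is A635S, designed to be a PKA substrate, that suppresses less, and even that may not match a null. Findings vary from lab to lab, so check your baseline before committing.

Without somatostatin, stain null, wild-type, triple-mutant and A635S cells under your protocol, and measure Gli1 mRNA in parallel wells. Titrate forskolin from 100 nM to an intermediate response, and confirm that the PKA inhibitor H89 blocks it. If the triple mutant starts low, do the SSTR3 experiment in the null cells, or use A635S if you need SMO present and its measured baseline leaves enough room.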